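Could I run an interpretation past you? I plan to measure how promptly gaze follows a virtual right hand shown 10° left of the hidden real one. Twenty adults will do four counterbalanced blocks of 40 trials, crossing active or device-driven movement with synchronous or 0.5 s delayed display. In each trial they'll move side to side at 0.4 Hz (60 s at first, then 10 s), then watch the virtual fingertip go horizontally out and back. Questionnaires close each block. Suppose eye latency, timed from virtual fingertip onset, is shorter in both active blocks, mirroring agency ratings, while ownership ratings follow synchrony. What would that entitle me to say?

Your induction runs along the same axis as the 10° offset and the test movement, so I wonder whether felt hand position could adapt towards the virtual hand and help tracking. Some shift is likely, but it would mainly alter where the hand seems to be. You are measuring when the eyes start following a fingertip they can already see, and a few degrees of recalibration gives no advance notice of its onset.

The pattern is wrong for it, too. A half-second delay usually weakens recalibration, so an adaptation benefit should favour the synchronous blocks and fade in the active, delayed one. Your advantage survives the delay, and the offset is the same throughout, so I wouldn't attribute it to adaptation.

You could say that gaze follows the virtual hand more promptly under active movement, even with delayed feedback, and that this advantage tracks reported agency and dissociates from reported ownership. I'd keep the word “tracks”, since active movement supplies both the motor commands and the feeling of agency.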